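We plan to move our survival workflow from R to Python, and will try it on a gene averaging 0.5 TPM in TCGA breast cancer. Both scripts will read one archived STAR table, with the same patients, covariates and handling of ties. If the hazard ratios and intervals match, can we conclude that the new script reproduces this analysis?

A weak gene measured through one pipeline usually calls for caution, because agreement under a fixed method hides dependence on that method. The network layer best matching a brain region, for instance, can hold across listeners yet change with the metric. Likewise, another RNA quantification can reorder patients and alter a survival conclusion, probably because reads are so few. A biological claim would need matched models from two sources.

Your question, however, is whether two programs give the same output from the same input. Any quirks in the table reach both equally. So yes, a match shows that this analysis is reproduced. Run the comparison on the one archived file, as planned.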